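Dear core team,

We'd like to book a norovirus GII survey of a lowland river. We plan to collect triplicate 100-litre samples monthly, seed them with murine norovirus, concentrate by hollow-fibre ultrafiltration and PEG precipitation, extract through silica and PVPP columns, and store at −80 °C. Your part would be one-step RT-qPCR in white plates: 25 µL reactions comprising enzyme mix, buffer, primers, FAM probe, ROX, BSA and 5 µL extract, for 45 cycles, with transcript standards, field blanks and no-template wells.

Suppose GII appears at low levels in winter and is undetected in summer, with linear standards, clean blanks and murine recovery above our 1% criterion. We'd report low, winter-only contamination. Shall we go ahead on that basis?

Both "low" and "winter-only" depend on how much virus each sample could have revealed. A winter peak is biologically plausible, but that does not establish the sensitivity of the summer measurements.

Clean field blanks and no-template wells make contamination an unlikely source of the winter signal. White plates and ROX are reasonable on a compatible instrument, and storage at −80 °C should preserve the RNA. Linear transcript standards show that the assay works in clean solution, but say little about river extracts.

Concentrating 100 litres of lowland water also concentrates humic substances and algal material, which vary seasonally and can inhibit reverse transcription and amplification or quench fluorescence. PVPP and BSA reduce these effects without showing that they are gone. Murine norovirus excludes complete failure, but combines physical loss and inhibition in one number, and its assay may tolerate inhibitors differently from the GII assay. Nothing listed measures GII detection in the actual extracts.

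The 1% criterion also allows almost a hundredfold underestimate. As a rough illustration, if the whole sample became 100 µL of extract, each reaction would represent five litres. At 1% recovery, that is effectively 50 mL, so needing about ten copies for reliable detection would mean a limit near 200 copies per litre. Recovery of 20% in winter and 2% in summer would pass throughout, yet could turn a constant concentration into apparent seasonality.

The survey should go ahead with two changes. First, spike a known amount of GII transcript into separate aliquots of each extract, neat and diluted, and compare with water, using dilution or further cleanup where inhibition appears. Second, report each sample's recovery and recovery-adjusted concentration or detection limit, describing summer results as below that limit. Winter presence would be fairly secure, but until sensitivity is shown to be adequate in both seasons, "low, winter-only" carries a substantial risk of understating contamination.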